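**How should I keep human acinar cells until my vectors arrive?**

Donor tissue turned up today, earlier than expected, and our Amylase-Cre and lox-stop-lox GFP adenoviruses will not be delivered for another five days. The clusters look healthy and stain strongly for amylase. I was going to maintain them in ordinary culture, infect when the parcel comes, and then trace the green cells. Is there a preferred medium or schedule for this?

Put them in the fridge today in serum-containing medium, and do the infection cold too. After five days at 37°C they would be turning duct-like, with very little amylase promoter activity left. Even a successfully infected cell would then rarely make enough Cre. At 4°C the acinar state persists, and adenovirus still transduces.

When the parcel comes, give the clusters two PBS washes and switch to chilled Advanced RPMI with antibiotics but no serum. Use an MOI of 100 for each vector (stock volume = 100 × cell count ÷ infectious titre), and return them to 4°C for a full night. Then wash and grow at 37°C with 5% FBS. Look for GFP about five days later, as almost none is made in the cold.

Plan on about a fifth to a quarter being labelled, against a few percent if you wait in warm culture. Those expectations rest on little evidence, so include a constitutive GFP adenovirus well. If it glows while the tracing well stays dark, suspect the promoter rather than delivery.

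Don't store beyond ten days, when necrosis sets in, and don't substitute lentivirus, which fails in the cold.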